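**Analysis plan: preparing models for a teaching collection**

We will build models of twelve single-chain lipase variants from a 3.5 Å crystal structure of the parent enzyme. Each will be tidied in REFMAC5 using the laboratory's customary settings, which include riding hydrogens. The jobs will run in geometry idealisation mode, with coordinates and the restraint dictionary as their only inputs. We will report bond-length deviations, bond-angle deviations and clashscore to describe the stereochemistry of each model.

We will keep the customary settings, riding hydrogens included, for all twelve variants.

The reason for omitting hydrogens in some low-resolution work concerns refinement against diffraction measurements. When REFMAC5 fits a single-chain protein to X-ray data worse than 3 Å, riding hydrogens usually increase R free by roughly half a percentage point. Such jobs are best started without them and with automatic X-ray weighting.

Our jobs read no reflections. The figure of 3.5 Å describes the origin of the template, while idealisation adjusts the coordinates solely to satisfy stereochemical restraints. There is no X-ray term to weight, no withheld set to predict and no R free to raise. The penalty therefore has no way to occur here, regardless of what produces it in crystallographic refinement. Hydrogens will serve their ordinary purpose of helping to describe contacts between atoms.

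Each variant will receive one standard idealisation run with riding hydrogens, and we will tabulate its bond-length deviations, bond-angle deviations and clashscore directly from the resulting model.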